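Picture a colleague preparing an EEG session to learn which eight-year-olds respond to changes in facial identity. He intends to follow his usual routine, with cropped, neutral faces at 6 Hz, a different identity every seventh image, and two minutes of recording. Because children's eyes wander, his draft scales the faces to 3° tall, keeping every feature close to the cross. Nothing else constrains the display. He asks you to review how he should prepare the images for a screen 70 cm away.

His draft could mistake an undetected response for immature face perception. In young adults, 3° faces weaken the identity response, and most people then reach significance at some fixation positions but not others. Their base response almost always remains significant, concealing the trouble. For children this is a probable risk, and the size they need may differ.

He should start within about 7–12°, since adult detection levels off near 6.7°. The face's height on screen is 2 × distance × tan(angle/2), so 8.5° at 70 cm requires 10.4 cm, measured on the face itself without its margins. The cross belongs just below the nasion, a workable default that hasn't been shown to beat other positions.

With the first few children, he should check the identity response itself. That means pooling occipitotemporal electrodes, summing harmonics one to nine of 6/7 Hz without the seventh, and requiring z > 1.64 against neighboring bins. A miss calls for a repeat, and a repeated miss calls for two recordings at each of several other positions.

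My recommendation is to replace the 3° images with 10.4 cm faces before testing begins.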